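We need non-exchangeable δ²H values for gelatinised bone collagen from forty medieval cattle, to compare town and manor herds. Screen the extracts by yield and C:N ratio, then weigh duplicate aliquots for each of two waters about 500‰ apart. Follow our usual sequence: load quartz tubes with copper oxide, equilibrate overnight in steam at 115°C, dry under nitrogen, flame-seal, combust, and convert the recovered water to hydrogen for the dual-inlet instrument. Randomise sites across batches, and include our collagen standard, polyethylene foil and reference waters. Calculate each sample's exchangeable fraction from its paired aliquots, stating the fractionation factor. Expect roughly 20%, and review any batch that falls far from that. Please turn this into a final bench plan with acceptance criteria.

With waters 500‰ apart and about 20% exchange, my paired aliquots should differ by roughly 100‰. Errors of two or three per mil would move the exchangeable fraction by only about half a percentage point, so I have ample leverage. Gelatinisation could leave some extracts more accessible to steam than others, but calculating the fraction for each sample deals with that.

The step I would most easily take on trust is drying, since water left on the copper oxide or quartz would pass for exchangeable hydrogen. However, polyethylene has none to exchange, so any difference between its two treatments would expose this. Water held by the gelatin itself should raise the collagen standard's apparent fraction, while room moisture entering before sealing should lower it. Those risks are already watched, and the reference waters cover conversion and scale.

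The fractionation factor is less certain. An error of 0.02 would shift my results by about 5‰, but almost equally for both herds, leaving the comparison intact. Poorer preservation at one site is addressed by the screening, and randomisation keeps batch effects from posing as a herd difference. I am fairly confident that nothing needs adding.

I'll run the usual sequence unchanged on extracts with at least 1% yield and atomic C:N of 2.9 to 3.6, giving up to 160 sample tubes, with sites randomised and standards in every batch. As working limits, duplicates must agree within 3‰, polyethylene within 3‰ between waters, reference waters within 2‰ of their assigned values, and the collagen standard within two standard deviations of its established value. I'll calculate each fraction as the paired difference divided by the product of the water difference and a stated factor of 1.08, then obtain non-exchangeable δ²H by mass balance on the VSMOW–SLAP scale. Batches averaging outside 17 to 23% exchange get reviewed, and failed duplicates or batches with failed controls get repeated before I compare town and manor, using one value per animal.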